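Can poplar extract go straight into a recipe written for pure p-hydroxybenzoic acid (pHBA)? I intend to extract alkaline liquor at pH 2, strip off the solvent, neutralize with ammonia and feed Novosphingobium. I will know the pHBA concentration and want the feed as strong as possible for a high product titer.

Don't assume they are interchangeable. Your oil can bring roughly four ammonium ions per pHBA instead of one, and strong feeds, around 80 mM pHBA, can convert poorly. Whether ammonium or other extracted compounds are responsible remains open.

Write down how much base you use, and tally culture ammonium, including pH control. Around 100 mM warrants caution. Test several dilutions and keep one if it meets your titer. Failing that, extracting at pH 5.5 and back-extracting into water gets the ratio near one. It isn't proven to convert better at equal strength, but try it next.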